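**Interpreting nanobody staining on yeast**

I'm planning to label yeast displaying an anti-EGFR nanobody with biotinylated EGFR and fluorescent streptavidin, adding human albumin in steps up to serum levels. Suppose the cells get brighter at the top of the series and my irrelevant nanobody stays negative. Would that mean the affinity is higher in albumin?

Calling that higher affinity could credit your nanobody with a shift common to other binders. In staphylococcal ERBB2 display, albumin can brighten binders while non-binders stay dark, so negative controls miss it. For yeast and EGFR, that is a risk to check.

Stain an unrelated EGFR binder that doesn't bind albumin, plus your negative, at 0 and 600 µM albumin in matched buffer. Then include both throughout your titration. If both binders brighten, report retained binding without excluding weak competition, and take any affinity claim to surface plasmon resonance.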